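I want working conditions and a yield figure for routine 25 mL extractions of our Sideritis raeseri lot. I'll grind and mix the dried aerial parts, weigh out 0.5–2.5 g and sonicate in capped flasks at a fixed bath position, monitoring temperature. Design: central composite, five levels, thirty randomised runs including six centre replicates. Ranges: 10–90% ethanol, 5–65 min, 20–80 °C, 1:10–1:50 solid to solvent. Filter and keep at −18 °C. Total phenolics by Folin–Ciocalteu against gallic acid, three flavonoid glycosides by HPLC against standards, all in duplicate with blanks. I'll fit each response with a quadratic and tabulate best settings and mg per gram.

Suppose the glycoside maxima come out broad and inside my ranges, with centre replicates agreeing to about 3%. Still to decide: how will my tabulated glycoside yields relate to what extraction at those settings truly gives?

Let's imagine that we extract at the tabulated settings and get much less than predicted, despite good blanks and tight centre replicates. Those replicates measure repeatability at one point, so the first thing they could miss is a wrongly shaped model.

A four-factor quadratic has fifteen coefficients, leaving us fifteen residual degrees of freedom, ten for lack of fit and five for pure error. That is reasonable room to notice a poor fit. A large overprediction would most likely come from a sharp peak, a cliff or extrapolation beyond the runs. We instead have broad interior maxima, where a quadratic usually works well and a slightly misplaced optimum costs little yield. Picking the highest fitted value adds some optimism, but with 3% scatter that should be roughly a few percent at most.

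Working further back, we could have a loss shared by all the samples, such as glycosides precipitating at −18 °C. It would need to exceed several percent and survive thawing to matter. In these fairly dilute aqueous ethanol extracts, bringing samples to room temperature and mixing before injection should make that small. We might also leave some glycoside in the plant, but routine extraction will leave the same amount behind, and we are asking for this procedure's yield. HPLC against standards measures that directly, without the Folin assay's response to other reducing substances.

So we should expect the tabulated glycoside yields to match real extractions at those settings closely, within roughly 5% as a working estimate, with the fitted prediction intervals giving the proper limits. They apply to this lot, grind, bath and 25 mL scale. We can choose convenient settings where the three plateaus overlap and report the predicted mg per gram there, expecting a confirmatory extraction to agree.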